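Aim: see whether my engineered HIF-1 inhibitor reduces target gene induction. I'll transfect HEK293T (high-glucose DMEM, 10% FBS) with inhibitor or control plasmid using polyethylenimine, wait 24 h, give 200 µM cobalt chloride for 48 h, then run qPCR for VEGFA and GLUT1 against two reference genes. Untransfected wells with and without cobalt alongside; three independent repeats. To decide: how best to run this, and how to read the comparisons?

If I follow a cell through this, it takes up plasmid, makes inhibitor over the first day, and then meets cobalt, which stabilizes HIF-1α within hours. The inhibitor therefore arrives first, and expression should last through harvest at 72 hours. Cobalt also keeps working in room air, so carrying the plate to the bench won't erase the response.

Could the cell be dying instead? I expect some stress and slower growth at 200 µM, but HEK293T in 10% serum should largely tolerate it. Both plasmid groups get the same exposure, so toxicity would have to hit inhibitor cells substantially harder to mimic inhibition. Similar viability, RNA yield and reference gene Ct values would make that unlikely.

The cell also has time for two or three divisions. Crowding and spent medium could raise baseline VEGFA and GLUT1, but high glucose, modest seeding and a medium change should keep that manageable.

I would go ahead, transfecting at roughly 40% confluence, adding cobalt in fresh medium and lysing directly in the wells. I would also check transfection efficiency and include both plasmids without cobalt. The untransfected pair shows that induction worked, while control plasmid versus untransfected cells shows the effect of transfection. The deciding comparison is inhibitor versus control plasmid under cobalt. Lower induction of both genes with stable references supports inhibition of the HIF-1 response. I would expect partial suppression because untransfected cells still respond: at 70% transfection, even a perfect inhibitor leaves roughly 30% of the induced increase.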